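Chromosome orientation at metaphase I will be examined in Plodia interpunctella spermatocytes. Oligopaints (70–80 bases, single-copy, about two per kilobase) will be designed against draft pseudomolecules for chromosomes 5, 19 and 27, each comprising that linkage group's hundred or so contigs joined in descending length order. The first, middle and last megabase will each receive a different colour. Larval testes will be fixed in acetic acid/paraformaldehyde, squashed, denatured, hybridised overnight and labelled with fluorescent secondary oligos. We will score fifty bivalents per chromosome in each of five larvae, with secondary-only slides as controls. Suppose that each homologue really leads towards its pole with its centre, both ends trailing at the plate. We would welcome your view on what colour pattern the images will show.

The images will not reliably show the middle colour leading and both end colours trailing. Expect the first colour in one or a few arbitrarily placed spots, the middle colour in several, and the last scattered along much of each homologue.

The probes should label the intended chromosomes, since the contigs are assigned to linkage groups. However, contig length says nothing about physical position. The first megabase is simply the longest contig or two, while the last pools many short contigs from unrelated locations. The resulting pattern could recur across all five larvae and suggest the wrong orientation. Order the contigs by linkage mapping, Hi-C or long reads, then redesign the probes.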